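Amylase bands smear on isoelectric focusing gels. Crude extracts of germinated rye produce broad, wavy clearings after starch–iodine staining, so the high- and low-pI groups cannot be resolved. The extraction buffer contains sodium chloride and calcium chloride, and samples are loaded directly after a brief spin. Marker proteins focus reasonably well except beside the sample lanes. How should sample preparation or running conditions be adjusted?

Salt is the likeliest cause, since markers distort only beside your samples. Centrifuge at 15,000 g for 15 minutes, then desalt by spin column or dialysis into 1% glycine with 0.5–1 mM calcium chloride. Keep that trace of calcium to stabilise α-amylase.

Overloading also broadens clearings, so run untreated and desalted extract, well apart, at neat, 1:5 and 1:25. Straighter bands after desalting confirm salt. If they remain broad, use the dilutions and shorten the starch incubation to 5–10 minutes.

Focus at about 10 °C, starting at 100–200 V for 30 minutes, and load away from the anode, where acid inactivates the enzyme.

Should the groups still overlap, inactivate β-amylase at 70 °C for 15 minutes before spinning and desalting, keeping an unheated aliquot to check for lost α-amylase bands.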